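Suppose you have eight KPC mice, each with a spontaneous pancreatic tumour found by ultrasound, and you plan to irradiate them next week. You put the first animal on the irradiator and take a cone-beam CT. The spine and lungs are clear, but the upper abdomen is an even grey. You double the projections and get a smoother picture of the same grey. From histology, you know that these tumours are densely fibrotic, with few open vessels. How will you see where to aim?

Give Fenestra LC, an iodinated lipid sold for liver imaging, and wait a day. You might expect it never to enter such a poorly perfused mass. Indeed, intravenous iohexol clears in minutes without enhancing the tumour, and at one hour Fenestra LC mostly shows vessels. But poor early delivery still allows slow accumulation. By 24 hours the tumour is patchily bright, in places about as bright as liver.

So inject the supplier's dose intravenously the day before, starting with a few mice whose tumours you know. Scan at around 60 kV and 0.8 mA with 1440 projections, which delivers roughly 6 cGy. Take liver and spleen as your bright references and kidney as your dim one. Now find a mottled mass whose shape and position fit neither liver nor spleen. Draw around all of it, because a brightness threshold could discard the parts that are as dim as kidney.

Before later sessions, look at what contrast remains before you reinject. One dose can last at least six days, when the border is the brightest part.

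If you need something cheaper on the same day, give 250 µl of iohexol intraperitoneally and scan about eight minutes later. That only outlines structures, so you need ultrasound first. It fades in 30 to 60 minutes and must be repeated every session. Oral iohexol adds nothing.

Then check your work. Confirm position by ultrasound or dissection, and confirm uptake by scanning the excised tumour beside liver, spleen and kidney. For targeting, stain for γH2A.X one hour after 4 Gy. Tumour should be positive and spared kidney negative, while adjacent duodenum often stains too.

The evidence is thin and qualitative, with no known mechanism, Hounsfield cutoff or detection rate. Transplants, metastases and other lipid agents need their own validation, and enhancement may not separate cancer from diseased pancreas beside it.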